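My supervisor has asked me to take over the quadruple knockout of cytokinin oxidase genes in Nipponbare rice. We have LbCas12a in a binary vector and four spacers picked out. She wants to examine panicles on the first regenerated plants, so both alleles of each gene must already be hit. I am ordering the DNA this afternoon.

Most people would order one compact array, add terminal ribozymes and a strong promoter, and let Cas12a process it. In stable rice, that would probably leave me only a minority of fully biallelic plants. I will instead wrap each crRNA in hammerhead and HDV ribozymes and run the tandem units from their own ubiquitin Pol II promoter, separate from the nuclease's. I need both features, since either alone falls short. Labs disagree on how general this is, so I will sequence 30 independent lines and count those biallelic at all four genes.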